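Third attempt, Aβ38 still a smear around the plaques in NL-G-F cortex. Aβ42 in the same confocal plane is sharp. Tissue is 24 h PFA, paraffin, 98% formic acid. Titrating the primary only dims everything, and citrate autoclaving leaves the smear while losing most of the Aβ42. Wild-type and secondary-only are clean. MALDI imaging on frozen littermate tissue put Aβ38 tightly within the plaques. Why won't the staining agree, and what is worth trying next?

My best bet is the PFA fixation. In NL-G-F paraffin sections it can leave Aβ38 hazy around a sharp Aβ42 core, whereas Bouin's or Davidson's fluid gives solid plaques. PFA may hold these rapidly formed plaques too weakly, letting the more soluble Aβ38 leach during processing or retrieval, though the mechanism is uncertain. MALDI on frozen tissue avoids those steps. Neither citrate nor diluting the primary will fix it.

The second possibility is cross-reactivity with another Aβ species or APP fragments in the dystrophic neurites around plaques. Wild-type tissue has neither the deposits nor those neurites, so it can't exclude this. Third, the halo may be real, but too sparse for MALDI to detect or too narrow for its pixel size. Sharp Aβ42 in the same plane rules out focus.

I'd next perfuse a few mice with PBS and fix one hemisphere in PFA and the other in Davidson's (37% formaldehyde, 95% ethanol, glacial acetic acid and water at 2:3:1:3) or Bouin's for a day. Embed, cut at 6 µm, give both 4 minutes in 98% formic acid, co-stain Aβ38 and Aβ42, and image identically. If Aβ38 tightens, switch fixative.

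Meanwhile, you can stain the frozen littermate tissue, ideally adjacent to the MALDI sections. Cut at 10 to 12 µm, dry onto charged slides and fix in 4% PFA for 10 to 15 minutes. Compare no retrieval with 70% formic acid for about 30 seconds and for 5 minutes, co-staining for Aβ42. Run a paraffin section with no retrieval and one with your usual protocol alongside.

If frozen staining is tight without acid and spreads with it, use the shortest exposure that works, or image Aβ38 first and then retrieve for Aβ42. If it stays tight throughout, frozen is a good alternative. If it smears everywhere, even with the new fixative, try a second Aβ38 end-specific clone, dot blot both against Aβ38, 40 and 42, and co-stain for LAMP1 to see whether the halo follows neurites. Stain Aβ38 alone once too, in case the Aβ42 antibody is crowding it out of the plaque.

Should two specific clones show the halo across fixatives and in frozen tissue, take it seriously and compare its width with your MALDI pixel size. Until then, I'd rely on MALDI for localisation.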